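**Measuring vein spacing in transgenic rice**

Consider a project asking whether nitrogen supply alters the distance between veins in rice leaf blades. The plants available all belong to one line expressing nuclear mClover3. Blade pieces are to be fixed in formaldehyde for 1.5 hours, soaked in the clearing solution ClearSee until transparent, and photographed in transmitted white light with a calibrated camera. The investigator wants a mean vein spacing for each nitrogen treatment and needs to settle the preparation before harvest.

A preparation must preserve whatever supplies the contrast in the final image. When that is a fluorescent protein, the choice of protein matters. In the mesophyll, or inner photosynthetic tissue, of rice blades, nuclear mClover3 is hard to detect after short fixation and ClearSee treatment. Seeing it well requires scraping the surface and fixing for three hours.

Here the photographs are taken in transmitted white light. Veins are visible because their structure differs from that of the surrounding tissue, and the reporter contributes nothing to the measurement. Even complete loss of its fluorescence would leave every vein in the same place in the picture. The planned preparation is therefore suitable, with no scraping, longer fixation or fluorescence control.

Sample the same leaf and the same position along the blade on every plant. Mount the cleared pieces flat, measure across a run of veins at right angles to their length, and divide that distance by the number of intervals. Average the measurements within each plant, and compare the nitrogen treatments using plants as replicates.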